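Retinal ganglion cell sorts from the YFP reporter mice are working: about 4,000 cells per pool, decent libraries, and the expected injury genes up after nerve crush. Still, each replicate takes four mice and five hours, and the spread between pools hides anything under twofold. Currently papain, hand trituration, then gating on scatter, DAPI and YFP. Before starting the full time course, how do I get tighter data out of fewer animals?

Make each mouse a replicate, comparing its crushed retina with the sham eye. You already recover roughly 500 to 1,000 cells per retina, enough for a low-input SMART-seq library. The spread probably comes from these sources, likeliest first:

1. Long, variable handling stresses cells. Fix papain at about 20 U/ml for 30 minutes at 37°C, include 5 µg/ml actinomycin D, quench with ovomucoid and standardise the trituration strokes. Keep cells cold afterwards and sort equal numbers directly into lysis buffer through a 100 µm nozzle.
2. Other cells get carried along. Add a singlet gate and use purity mode, checking that the YFP gate retains injured cells, since Thy1-driven reporters can dim.
3. Crush severity varies. Keep the surgeon, forceps and duration constant.

Your existing libraries can separate these. See whether differences between pools track Fos and Egr1 (handling), Rho and Rlbp1 (contamination), or Sprr1a and Ecel1 (injury).

Pilot three mice, then plan on five or six per time point, mixing time points across sort days and preparing libraries together. Include some naive retinas, because the opposite eye can respond too.

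Flat-mount one retina first. If labelling is sparse, staining for CD90.2 could recover many more ganglion cells. If single retinas still give thin libraries, pool two.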